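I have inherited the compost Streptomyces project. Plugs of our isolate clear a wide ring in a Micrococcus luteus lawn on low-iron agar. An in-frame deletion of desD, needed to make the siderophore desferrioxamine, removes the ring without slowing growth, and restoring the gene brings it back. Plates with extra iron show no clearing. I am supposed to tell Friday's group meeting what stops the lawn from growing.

Desferrioxamine is plausible, since siderophores often starve neighbours of iron. But a second product relying on its machinery or signalling would give identical plates. Complementation confirms only the gene, and iron represses that same pathway.

Above all, I need the molecule by itself. I will measure how much the isolate makes, check purified material by HPLC, and apply doses spanning that level to the same lawn and agar, beside iron-saturated and solvent controls. A faint halo cannot explain a wide ring.

Next I will measure siderophore and activity across several low-iron media and any other inactive mutants, assaying extracts on one agar so that sensitivity stays constant. Plenty of desferrioxamine without clearing would argue that it is insufficient. I will also fractionate parent and mutant extracts and assay everything, including the most hydrophobic fractions.

The warning comes from limited Pseudomonas evidence, so it may not apply here. I will name desferrioxamine if realistic doses reproduce the ring and activity purifies with it. On Friday, I can say only that an unidentified inhibitor requires desD and low iron.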